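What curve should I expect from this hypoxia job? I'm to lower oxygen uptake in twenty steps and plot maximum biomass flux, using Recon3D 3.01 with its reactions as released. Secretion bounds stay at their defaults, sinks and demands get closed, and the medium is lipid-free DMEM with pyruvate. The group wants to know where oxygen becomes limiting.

I'm varying one input while requiring the network to make all its components from a short list. If any component is disconnected from that list, output stays at zero however I vary the input.

The disconnected components here are Rtotal, Rtotal2 and Rtotal3, the placeholder acyl groups in phospholipids. They have no synthesis route and normally leak in through a triglyceride sink. So I'd get no growth even at full oxygen, and no threshold to report.

Before sweeping, I'll add cytosolic stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, and make the three placeholder CoAs interconvertible. The sink stays closed, since its fat would be extra fuel. Each donor must be producible, so I can't rely on linoleate. Then I'll confirm aerobic growth, check that closing all uptake leaves no ATP or carbon production, and start lowering oxygen.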